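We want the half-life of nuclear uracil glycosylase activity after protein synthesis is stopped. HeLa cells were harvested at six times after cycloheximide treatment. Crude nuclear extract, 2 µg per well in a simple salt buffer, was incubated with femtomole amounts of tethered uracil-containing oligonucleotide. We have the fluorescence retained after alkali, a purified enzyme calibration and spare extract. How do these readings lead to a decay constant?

First-order cleavage leaves signal y = A·exp(−Bx) + C, so activity is x = −ln[(y − C)/A]/B, with constants fitted to the standards. This assumes accessible substrate. If extract proteins leave only a fraction f uncovered, signal loss shrinks to fA[1 − exp(−Bx)]. More extract raises x but probably lowers f, so apparent activity is weak and falls above roughly 0.5 µg.

Since f is unknown, repeat the assay with 1 µg/ml herring sperm DNA in samples and standards to divert those proteins. Confirm that x is proportional to load, then fit ln x against time. The half-life is −ln 2/slope.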